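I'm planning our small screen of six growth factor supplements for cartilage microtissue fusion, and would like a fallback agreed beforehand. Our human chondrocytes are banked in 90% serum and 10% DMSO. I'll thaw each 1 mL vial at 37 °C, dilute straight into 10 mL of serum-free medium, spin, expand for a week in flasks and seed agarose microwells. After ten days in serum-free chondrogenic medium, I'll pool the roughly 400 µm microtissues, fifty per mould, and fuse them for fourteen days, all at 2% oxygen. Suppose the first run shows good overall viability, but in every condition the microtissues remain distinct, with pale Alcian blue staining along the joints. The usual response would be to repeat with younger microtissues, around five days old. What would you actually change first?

Distinct microtissues with pale joints would suggest that neighbours had touched but built little shared matrix. Before blaming their age, I want to see whether anything earlier could produce that picture.

Diluting straight into serum-free medium could cost me some cells through osmotic stress, but the survivors then grow for a week and form microtissues. That is a poor explanation for a defect confined to the joints. The DMSO falls to about 0.9% before the spin, and both it and the banking serum are largely discarded with the supernatant. Expansion could cause dedifferentiation, but a week is modest, and I would expect weak staining throughout.

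Next come the microwells. Could agarose travel with the harvested microtissues and keep them apart? Fragments might, but they should leave occasional gaps, and nothing described suggests a barrier at every contact. What the microtissues certainly bring with them is ten days of their own development. In chondrogenic medium, cells become enclosed in matrix, which limits the movement and cell contact that fusion needs. That would affect every condition, since all six supplements meet the same starting material.

Pooling fifty microtissues at 2% oxygen does make me wonder about a starved centre, and good overall viability would not exclude reduced synthesis there. However, starvation should follow depth in the construct, affecting inner microtissues as a whole, rather than tracing the joints. Low oxygen also generally supports cartilage matrix production. A staining artefact seems equally unconvincing, because it would not explain why the units remain physically distinct.

So I am left with maturity as the best explanation, although it is an inference. Younger microtissues should have less established matrix and more freedom to rearrange, and fourteen days is already a reasonable time to allow for fusion.

I would agree to the usual fallback and pool at five days, leaving the thaw, media, oxygen and fusion period unchanged. I would include one ten-day group from the same cell batch so that any improvement can be attributed to age at pooling. I am fairly confident this is the right first change, though less sure that it will erase the seams completely.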